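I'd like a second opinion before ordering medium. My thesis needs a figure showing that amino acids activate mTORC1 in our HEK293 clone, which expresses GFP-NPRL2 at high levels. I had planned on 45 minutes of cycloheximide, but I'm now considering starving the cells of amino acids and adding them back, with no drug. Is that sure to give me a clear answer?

No, but it is the right first experiment. Cycloheximide stops short-lived proteins from being replaced, and your tagged NPRL2, an mTORC1 inhibitor subunit, can fall within half an hour. That may or may not cause activation, so you couldn't credit amino acids. Add-back removes this ambiguity, though your clone may need different timings, and it measures recovery from starvation rather than a rise above fed levels. Order the medium, begin with 50 minutes without amino acids and 10 with them, and compare phospho-T389, normalized to total S6K, against starved controls.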